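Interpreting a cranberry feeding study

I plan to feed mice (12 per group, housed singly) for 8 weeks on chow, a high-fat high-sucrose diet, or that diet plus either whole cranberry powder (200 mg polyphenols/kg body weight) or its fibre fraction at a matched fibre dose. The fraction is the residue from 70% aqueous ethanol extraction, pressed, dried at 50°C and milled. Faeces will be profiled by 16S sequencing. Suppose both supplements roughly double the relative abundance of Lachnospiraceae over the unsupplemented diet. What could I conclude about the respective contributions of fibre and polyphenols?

The obvious reading is that fibre drives the increase and polyphenols add little. However, aqueous ethanol leaves behind much of cranberry's polymeric proanthocyanidin, bound to cell walls, and drying at 50°C will not remove it. This material reaches the colon, where it can influence bacteria. Both supplements therefore deliver fibre plus a substantial dose of bound polyphenols, and either could cause the doubling.

Separating them requires measuring the residue's proanthocyanidins, for example by butanol-HCl assay, and adding a comparable polyphenol-free fibre group. As designed, you could conclude that the residue is sufficient and the extractable polyphenols are unnecessary for this response, but you could not credit fibre alone.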